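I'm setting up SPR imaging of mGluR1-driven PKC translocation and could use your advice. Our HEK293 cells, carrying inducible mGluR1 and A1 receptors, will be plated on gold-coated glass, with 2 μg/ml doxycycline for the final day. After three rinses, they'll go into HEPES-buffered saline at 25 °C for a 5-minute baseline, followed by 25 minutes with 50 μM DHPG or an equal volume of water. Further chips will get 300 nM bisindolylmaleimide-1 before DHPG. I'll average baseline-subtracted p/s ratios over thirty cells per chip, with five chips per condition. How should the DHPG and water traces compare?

We can trace the signal from the receptor down to the gold. DHPG at 50 μM should activate mGluR1 well, driving Gq, phospholipase C, calcium release and diacylglycerol production. PKC moves to the membrane, and the accompanying redistribution of cell material changes the refractive index near the surface. At the usual angle on the low-angle side of the resonance, added material raises p/s. This still works at 25 °C, though more slowly, and DHPG doesn't activate A1 receptors.

Could removing doxycycline cause a signalling rebound? We have about 4 μM, an ordinary induction dose and below the levels generally associated with acute signalling inhibition. A rebound would have to be large and begin just as we add agonist to mimic a response. Both groups get the same induction and rinses, so any drift should also appear in the baseline and water traces. Meanwhile, the receptor already made will outlast this half-hour recording. We have little reason to expect a problem there.

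What about the addition itself? Water dilutes the saline and can swell cells. With a 5 to 50 mM stock, we would add only 0.1 to 1% by volume, changing osmolarity by roughly 3 mOsm at most. A larger addition could cause a visible dip, but the equal-volume control captures that when DHPG is also dissolved in water.

We should therefore see DHPG traces rise above baseline over the first few minutes, then plateau or partly decline as signalling desensitizes, while water traces stay near baseline apart from a small addition artefact or drift. Bisindolylmaleimide-1 should reduce the part of the response that requires PKC activity. Since it blocks catalysis without necessarily preventing membrane recruitment, suppression would support a PKC-dependent response, and some remaining signal would be unsurprising.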